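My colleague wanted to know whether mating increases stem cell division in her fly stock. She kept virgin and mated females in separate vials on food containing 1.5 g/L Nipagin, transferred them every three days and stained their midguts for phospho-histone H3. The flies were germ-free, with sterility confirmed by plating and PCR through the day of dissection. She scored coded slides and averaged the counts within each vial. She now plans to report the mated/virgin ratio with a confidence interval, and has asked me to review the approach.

Her analysis can go ahead. With conventionally reared flies, I would first ask about the surface of the virgins' food. It can become slimy with microbes, probably because no larvae are working through it, and the resulting gut stress can lift virgin mitoses enough to conceal a response to mating. Her cultures, however, were verified germ-free to the end. There were no microbes to form that film, so she has no reason to add Nipagin or repeat the work with more frequent transfers.

She should divide the mean of the mated vial averages by the mean of the virgin vial averages, and calculate the interval with vials as the independent units. Showing the counts for both groups beside the ratio will let readers judge its biological size. As usual, she should confirm mating from the presence of offspring and state how long afterwards she dissected. An interval wholly above one supports increased division under her rearing conditions, while a narrow interval around one that excludes a meaningful change supports no appreciable effect at that time.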